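Dynamic nuclear polarization is meant to strengthen faint NMR signals with the help of a dissolved radical. I've been reading that fungal cell walls may gain nothing from being stirred in the solution, however long. They need grinding in it, probably because the radical can't otherwise approach their dense, partly water-repelling polymers.

What I take from this is that the amount added says little about the amount delivered when a target sits inside packed material.

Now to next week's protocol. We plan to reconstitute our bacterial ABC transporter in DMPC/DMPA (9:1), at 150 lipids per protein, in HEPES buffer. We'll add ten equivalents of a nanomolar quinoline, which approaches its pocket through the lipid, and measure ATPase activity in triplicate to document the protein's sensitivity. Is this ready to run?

Here too the target is embedded. The quinoline is my radical, and the lipid chains are the material it must work into. Its being hydrophobic doesn't prove that it will. If it stays out, all three replicates will sit near the control, and I'll blame the compound or call the protein insensitive.

The fungal case can't tell me which lipids are troublesome, and grinding would leave my pocket just as buried. I need the particular fact that such an inhibitor can take around 300 equivalents in DMPC/DMPA but only 10 in native-like POPE/POPG. Penetration may be the reason, though that is unsettled.

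So the protocol needs revising. I'll add a POPE/POPG (4:1) batch at the same lipid ratio, and take both from 1 to at least 300 equivalents, since stopping at 100 could miss the response. Each gets an hour's preincubation at room temperature and its own solvent control. I'll keep the mixture that inhibits at a low dose, provided that basal activity holds up.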